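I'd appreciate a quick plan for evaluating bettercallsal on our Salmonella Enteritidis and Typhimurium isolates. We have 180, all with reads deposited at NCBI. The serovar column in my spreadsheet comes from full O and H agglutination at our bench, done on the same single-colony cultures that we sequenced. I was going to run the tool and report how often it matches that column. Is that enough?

Yes, go ahead. Comparison labels need rechecking when they are a database's precomputed predictions, which can differ from a local run and inflate another tool's apparent errors. Yours come from antisera applied to the very cultures you sequenced, so they already provide an independent reference.

Run bettercallsal on the reads and divide matching calls by isolates tested, separately for each serovar. Give confidence intervals, list any mismatched, multiple or missing calls, and record the software and database versions. Limit your conclusion to these two serovars.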